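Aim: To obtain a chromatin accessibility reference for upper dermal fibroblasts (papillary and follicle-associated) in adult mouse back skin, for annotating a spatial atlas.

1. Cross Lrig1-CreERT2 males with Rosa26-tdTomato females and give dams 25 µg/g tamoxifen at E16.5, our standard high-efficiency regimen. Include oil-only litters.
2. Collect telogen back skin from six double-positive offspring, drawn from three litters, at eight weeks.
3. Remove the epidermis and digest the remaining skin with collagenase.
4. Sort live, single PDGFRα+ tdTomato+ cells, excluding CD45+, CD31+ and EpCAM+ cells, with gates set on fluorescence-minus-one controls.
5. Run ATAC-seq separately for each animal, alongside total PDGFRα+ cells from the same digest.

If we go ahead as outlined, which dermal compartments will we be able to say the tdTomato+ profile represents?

The tdTomato label will record which cells expressed Lrig1 while tamoxifen was active in the embryo, but the atlas needs to know where cells sit at eight weeks. I see no step that connects the two, and digestion destroys the positional information.

The rationale is reasonable, since Lrig1 is enriched in upper dermis in late gestation, as the upper and lower lineages separate. But enrichment gives selective labelling most readily when recombination is sparse and favours the strongest expressers. The dose is not large in itself, yet you describe the regimen as highly efficient, and tdTomato reporters recombine easily. Modest Lrig1 expression in deeper cells could be enough to mark them permanently during the day or more that the drug persists. The dermis then expands and remodels for two months, so even correctly labelled cells may leave descendants lower down.

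I therefore expect papillary and follicle-associated fibroblasts to be labelled, with a real risk of reticular and hypodermal contributions. Step 3 retains those deeper layers, and PDGFRα does not distinguish them.

Other sources of confusion look well covered. Lrig1 also marks follicular epithelium, but epidermal removal, EpCAM exclusion and PDGFRα selection should deal with that. Oil-only litters will reveal tamoxifen-independent recombination, though they cannot show where induced recombination occurs. Six animals from three litters is reasonable replication.

I also considered whether the total PDGFRα+ comparison would settle it. Greater accessibility at upper dermal genes would support enrichment, but a mixture containing many deep fibroblasts could show that too. Bulk ATAC-seq would blend their peaks into the reference, and the atlas could then assign upper dermal identity to the wrong places.

As outlined, I am confident you could only call this the profile of adult PDGFRα+ descendants of cells expressing Lrig1 around E16.5, without assigning it to particular compartments. I would keep a strip of skin from each animal for sectioning, and count tdTomato+ PDGFRα+ cells in papillary, follicle-associated, reticular and hypodermal positions, examining the first litter before making libraries. Call the profile upper dermal only if the large majority of labelled fibroblasts lie in the first two.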